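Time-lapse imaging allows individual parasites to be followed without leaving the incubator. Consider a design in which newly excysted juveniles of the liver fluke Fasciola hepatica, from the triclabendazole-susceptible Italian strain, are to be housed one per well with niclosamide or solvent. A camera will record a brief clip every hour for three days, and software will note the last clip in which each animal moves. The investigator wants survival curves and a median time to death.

The natural first step is to treat each last movement as a death and draw a survival curve. That curve would really show time to immobility. In these juveniles, niclosamide stops all movement, yet most still stain alive after three days. The curve could therefore reach zero with most animals viable, and more frequent filming would not correct it. Death needs its own measurement.

1. Prepare a separate plate for each time at which survival is wanted, such as 24, 48 and 72 hours, with replicate groups of treated and solvent-only wells.
2. Prepare killed controls to be ready for each staining session. Begin by trying 40 µM triclabendazole for 72 hours. A dose of 10 µM also stops movement in this strain but kills only about half.
3. Immediately after a plate's final clip, wash its flukes three times with phosphate-buffered saline at 37°C.
4. Add fluorescein diacetate to 0.5 µg/mL and propidium iodide to 4 µg/mL, in 60 µL per well. Enzyme activity turns the first green, and the second stains membrane-damaged cells red.
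5. Incubate for 20 minutes at 37°C in the dark, and image both channels.
6. Check that solvent controls are green and killed controls red. If they are not, or if staining is ambiguous, correct the stain before estimating survival.
7. Count green-only flukes as viable and red-only flukes as dead, listing any remaining ambiguous ones separately. Calculate percentage dead as 100 × red-only/(green-only + red-only).
8. Attribute deaths to niclosamide only where they exceed the solvent control across replicates.

The later fate of still, green flukes is unsettled, and the first way to explore it is to wash out the drug and continue culture. For the present experiment, present the camera curve as motility inhibition and plot survival from the stained plates. If more than half remain viable at 72 hours, report that the median time to death was not reached.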